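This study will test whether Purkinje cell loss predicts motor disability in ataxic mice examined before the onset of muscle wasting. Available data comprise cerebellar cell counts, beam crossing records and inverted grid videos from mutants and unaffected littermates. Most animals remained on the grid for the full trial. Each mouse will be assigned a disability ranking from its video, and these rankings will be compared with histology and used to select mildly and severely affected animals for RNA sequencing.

Hindlimb releases with forepaw grip retained will provisionally indicate milder disability, because well-coordinated mice relinquish support far more readily than ataxic mice. Treating releases as errors could swap the sequencing groups. A masked rater will count them and sum immobility, using a piloted minimum near 1 s to capture short pauses. Both will be divided by hang time. Greater immobility will rank as more severe, with fewer releases breaking ties. As validation is limited, both directions will be checked against beam missteps by within-genotype Spearman correlation before tissue is selected.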